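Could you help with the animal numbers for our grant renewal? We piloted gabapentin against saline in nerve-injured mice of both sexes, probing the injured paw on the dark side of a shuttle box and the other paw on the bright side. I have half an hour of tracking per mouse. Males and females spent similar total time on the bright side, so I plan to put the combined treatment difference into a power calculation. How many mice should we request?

First establish that saline mice of each sex learned to avoid the dark. Females can fail where males succeed, despite similar totals. Pooling would then halve your effect and roughly quadruple the calculated sample size.

Subtract each mouse's percent time in light during the first five minutes from that during the last five. Inspect the saline mean, confidence interval and individual changes by sex. Where controls rise, power the gabapentin comparison using the variability of those shifts. Where they do not, the pilot is inconclusive, so budget for reworking the protocol in that sex.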